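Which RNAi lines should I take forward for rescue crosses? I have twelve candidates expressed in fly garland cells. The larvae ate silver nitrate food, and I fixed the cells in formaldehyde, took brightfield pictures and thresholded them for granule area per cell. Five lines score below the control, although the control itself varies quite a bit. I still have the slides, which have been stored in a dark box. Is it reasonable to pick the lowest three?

Rephotograph the slides after giving every cell cluster the same brief UV exposure, and choose from the new scores. Silver inclusions that have been kept dark can be merely yellowish. A threshold may miss them, making a competent line look defective, and any stray UV adds variation. Deliberate exposure turns them permanently brown.

Locate each cluster in brightfield. With the 40x objective in place, illuminate it through the DAPI cube for 10 seconds using a warmed-up 100 W mercury lamp. Return to brightfield and collect a focus stack. Include clusters that look empty, keep attenuation and field diaphragm unchanged, and avoid overlapping exposures. Choose one camera setting and threshold using an exposed control, and check that exposed cells from silver-free larvae score near zero.

The timing is not a proven optimum, so first confirm on a spare control that longer exposure adds no darkening. Darkness is also not known to be proportional to silver content. Pursue lines that still lack granules, using a short fluorescent dextran pulse to help separate failed uptake from failed lysosomal delivery.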